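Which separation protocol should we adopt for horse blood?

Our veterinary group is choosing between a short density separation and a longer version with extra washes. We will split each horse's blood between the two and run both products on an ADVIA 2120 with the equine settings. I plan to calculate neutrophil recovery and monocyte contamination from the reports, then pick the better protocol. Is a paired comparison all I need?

Those reports could make you reject a protocol for losing neutrophils that are still in the tube. Your analyser identifies them by myeloperoxidase, which they release during isolation. Weakly stained neutrophils can land in the monocyte gate, lowering apparent recovery and raising apparent contamination together. Pairing will not cancel this, because the two protocols may cause different amounts of release.

Run the fresh blood first, and calculate starting neutrophils as their concentration times the volume allocated to each protocol. For each product, take the total leukocyte concentration from the baso channel, which measures nuclei and is unaffected. Ignore the automated differential even if it is unflagged. Obtain fractions from a stained cytospin or, for small monocyte differences, flow cytometry with lineage markers validated for horses.

Recovery equals total concentration × product volume × neutrophil fraction ÷ starting neutrophils. Do your paired comparison on those values and the independently measured monocyte fractions.

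Evidence for the shift is limited, so check your equine plots. Degranulation moves neutrophils left on the peroxidase plot while their baso position stays put.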